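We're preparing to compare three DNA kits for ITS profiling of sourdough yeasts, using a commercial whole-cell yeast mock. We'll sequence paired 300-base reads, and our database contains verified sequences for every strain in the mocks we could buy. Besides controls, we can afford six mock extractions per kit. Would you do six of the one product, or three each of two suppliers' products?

Patchy fungal databases are the customary objection, but yours covers the strains involved.

Your first design stakes the whole comparison on one preparation behaving as advertised. Anything peculiar to a reference recurs in every replicate, where it passes for a defect in the method.

This happens with bacteria: ATCC's 20-strain cell mix can inexplicably give over 30% *Bacillus* for a stated 6%, using methods that do well otherwise. For your yeasts it is only a suspicion, and I can't say which species would shift. If it applied, though, six replicates could give you great confidence in the wrong kit.

Take the second design, which can show whether a mock misses its composition for product-specific reasons. Include matching DNA standards, since ITS copy number and amplification also affect read shares. Then set out observed-to-expected ratios for each kit and product. If one kit alone fails both, suspect that kit. If all three recover one product and misrepresent the other severely and similarly, mention the latter in your results but don't rank on it.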